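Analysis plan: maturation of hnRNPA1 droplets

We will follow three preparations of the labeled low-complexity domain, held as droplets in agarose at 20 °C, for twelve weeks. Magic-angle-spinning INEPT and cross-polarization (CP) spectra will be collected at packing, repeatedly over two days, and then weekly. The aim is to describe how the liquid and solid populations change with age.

We will fit INEPT and CP independently, allowing for solid within hours. The INEPT model will permit a dip followed by growth beyond the CP plateau. A forced decay would miss the stronger, sharper signal that faster tumbling of the remaining liquid protein can produce.

To estimate mobile population, we will measure proton and carbon T2 and divide areas by exp(−tH/T2H − tC/T2C), using the total transfer delays tH and tC. Supernatant gels and microscopy will screen for proteolysis and dissolution. Because laboratories disagree about the rise, we will test it in each preparation against roughly 10% session uncertainty.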